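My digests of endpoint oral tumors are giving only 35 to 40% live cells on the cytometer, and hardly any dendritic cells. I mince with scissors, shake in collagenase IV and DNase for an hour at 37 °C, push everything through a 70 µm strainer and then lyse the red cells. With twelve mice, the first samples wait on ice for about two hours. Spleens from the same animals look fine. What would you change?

I'd shorten the digest and remove the wait first. My best bet is that an hour of shaking is killing cells in tissue that is already partly necrotic at endpoint. Healthy spleens largely clear your stain and cytometer, but they tolerate handling much better than tumors do.

Trim away necrotic, ulcerated and keratinized material, and cut the rest into 1 to 2 mm pieces with a fresh scalpel. Digest for 25 to 30 minutes with gentle agitation in RPMI with 2% FBS, about 1 mg/mL collagenase IV and 50 to 100 µg/mL DNase I. Stop with cold buffer containing FBS and 2 to 5 mM EDTA, which also releases dendritic cells from clusters. Rinse through the strainer without grinding, and give leftover pieces another 15 minutes in fresh enzyme. Skip red cell lysis unless the pellet is very bloody, and then limit it to a minute.

Work in batches of three or four mice with the arms mixed, ideally with one person dissecting and another digesting. Any tissue that must wait should stay whole in cold medium with serum.

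Before the next harvest, check viability within the CD45-positive gate in your existing files. Tumor cells die readily, so 40% overall can hide healthy leukocytes. Dendritic cells are often only a percent or so of leukocytes, so collect at least 100,000 live CD45 events, with a scatter gate wide enough to include them.

To separate the causes, split two or three tumors between immediate and delayed processing, each digested for 30 or 60 minutes, and compare live dendritic cells per milligram using counting beads. Digest half a spleen alongside, because losing its CD11c and MHC II double-positive population would implicate the enzyme or handling.

If yields stay low, try collagenase D or Liberase TL, and enrich with CD45 beads. If every condition looks poor, necrosis is the likely limit, and I'd harvest smaller tumors and take the draining cervical nodes too.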